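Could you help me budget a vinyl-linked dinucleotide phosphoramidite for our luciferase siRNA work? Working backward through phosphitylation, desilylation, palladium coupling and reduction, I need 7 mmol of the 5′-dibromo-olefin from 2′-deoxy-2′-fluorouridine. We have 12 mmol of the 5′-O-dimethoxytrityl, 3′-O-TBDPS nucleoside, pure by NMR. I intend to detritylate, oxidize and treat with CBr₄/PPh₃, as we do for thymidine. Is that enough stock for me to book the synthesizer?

Hold the booking, because your route needs another step and more stock. With its base unprotected, this uridine can give mostly a polar dead-end product, possibly because uracil attacks the 5′-aldehyde. Thymidine yields are therefore no basis for your budget.

Benzoylate N3 while the trityl is still on, using benzoyl chloride (1.5 equivalents) and diisopropylethylamine (1.8 equivalents) in pyridine for 3–4 hours at room temperature. Work up, then detritylate for one hour with 3% trichloroacetic acid in dichloromethane containing triethylsilane (3 equivalents). Wash with bicarbonate, purify, and confirm that the imide NH signal has gone. Only then oxidize with IBX and olefinate the crude aldehyde.

Expect to keep about two thirds through benzoylation and detritylation, and about half of that through olefination. You need 7 ÷ 0.35 = 20 mmol of your intermediate, so make another 8 mmol plus enough for a pilot.

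Leave the benzoyl on, adding 104 g/mol when you weigh intermediates. It survives all four downstream steps and comes off in the oligonucleotide's final ammonia treatment.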